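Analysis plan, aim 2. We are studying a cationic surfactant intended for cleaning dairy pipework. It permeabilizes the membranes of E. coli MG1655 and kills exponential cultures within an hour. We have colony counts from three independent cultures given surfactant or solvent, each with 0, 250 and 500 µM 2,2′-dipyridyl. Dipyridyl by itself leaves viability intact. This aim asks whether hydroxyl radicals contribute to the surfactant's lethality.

Absent rescue will be scored as inconclusive unless dipyridyl demonstrably lowers the radical signal in surfactant-treated cells. Although harmless alone, it can increase a membrane-active compound's radical signal, DNA damage and killing. Evidence varies between compounds, so we will check ours.

Every condition will be repeated with paired counts and hydroxyphenyl fluorescein flow cytometry, including no-dye controls. Reduced signal and killing will suggest a radical contribution. Baseline signal with continued killing will suggest radicals are dispensable. Whatever the outcome, we will compare aerobic and anaerobic killing and signal without chelator.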